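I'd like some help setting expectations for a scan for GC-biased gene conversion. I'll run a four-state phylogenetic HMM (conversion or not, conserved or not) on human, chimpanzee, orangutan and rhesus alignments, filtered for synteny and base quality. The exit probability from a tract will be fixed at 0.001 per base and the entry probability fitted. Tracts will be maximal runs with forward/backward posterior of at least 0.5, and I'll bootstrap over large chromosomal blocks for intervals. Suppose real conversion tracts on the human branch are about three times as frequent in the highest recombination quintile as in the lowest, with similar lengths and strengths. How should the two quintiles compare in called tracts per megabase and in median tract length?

The number of calls is roughly the number of real tracts multiplied by the chance of detecting each one. Detection depends mainly on how many A/T-to-G/C substitutions a tract has accumulated. With human-branch divergence of roughly 0.6%, a typical kilobase holds only a handful of substitutions, so you will miss many short or weak tracts. Since lengths and strengths are similar in the two quintiles, a single genome-wide model should miss a similar fraction in each.

The hard cutoff could in principle split a tract wherever the posterior dips below 0.5, raising counts and shortening lengths. However, an exit probability of 0.001 corresponds to a prior mean length of 1 kb, and leaving and re-entering a tract carries a heavy penalty. Each unchanged base supplies very little evidence, so the forward/backward posterior varies smoothly over hundreds of bases. An occasional long or marginal tract will split, but widespread shattering is unlikely. To distort your comparison, splitting would also have to be more common in one quintile, and tracts of similar length and strength should split at similar rates. That factor largely cancels from the count ratio and affects both medians alike.

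Called lengths will reflect the fixed exit probability and the preference for detectable tracts as well as the real lengths, again equally in both groups. Even in the top quintile, tracts should be sparse enough that neighbours seldom merge. Any background of false calls would pull the count ratio somewhat towards one, and your block bootstrap will give its sampling uncertainty.

**Expect roughly three times as many called tracts per megabase of analysed sequence in the highest quintile as in the lowest, with about the same median length, probably on the order of a kilobase.**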